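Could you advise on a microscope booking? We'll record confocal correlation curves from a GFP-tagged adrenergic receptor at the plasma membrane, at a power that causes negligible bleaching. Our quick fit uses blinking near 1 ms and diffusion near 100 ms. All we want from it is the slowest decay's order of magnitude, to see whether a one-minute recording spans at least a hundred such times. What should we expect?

Fading over a full minute would be the obvious objection, but your power setting takes care of that.

Your focus does extend beyond the membrane, and a measurement that can't separate adjoining pools lumps them together. Chemists see this when selenite on the outside of algae is extracted and called intracellular. In your cells, receptor diffusing on internal membranes may well produce the millisecond decay, so calling it blinking could inflate the dark fraction and surface count.

To mislead you, though, it would have to affect the quantity you're using. You need neither of those numbers, and renaming a decay a hundred times faster won't change the slow one's order of magnitude.

Expect a minute to span several hundred slow decay times, about 600 at 100 ms. Run your quick fit, divide sixty seconds by the slow time, and book the session as planned.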